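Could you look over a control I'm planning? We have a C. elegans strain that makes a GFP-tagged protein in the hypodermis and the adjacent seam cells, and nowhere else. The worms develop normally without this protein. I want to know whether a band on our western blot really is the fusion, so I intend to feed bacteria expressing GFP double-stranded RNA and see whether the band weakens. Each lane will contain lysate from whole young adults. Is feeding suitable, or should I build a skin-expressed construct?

Feeding is suitable. A construct earns its place when you must silence one tissue and preserve its neighbor. For example, a GFP hairpin driven by hypodermis-specific dpy-7syn1 strongly silences C. elegans hypodermal GFP with no visible effect on the seam marker scm::GFP. Anyone relying on that separation should inspect both tissues, since labs report differing amounts of spread.

Your lysate pools the tissues, so you want the protein reduced in both, and systemic silencing helps you. Feed GFP and empty-vector bacteria in parallel, harvest at the same stage, load equal protein and compare the bands.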